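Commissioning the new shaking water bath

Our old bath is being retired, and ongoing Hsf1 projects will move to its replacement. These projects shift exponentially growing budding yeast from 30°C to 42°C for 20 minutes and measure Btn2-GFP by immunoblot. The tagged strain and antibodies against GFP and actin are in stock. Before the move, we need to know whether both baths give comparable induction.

A rushed comparison could blame the bath for a difference in culture density, because heat induction fades as cultures become crowded.

Reporter choice becomes a further danger when the kind of stress changes. Tagged Btn2 and Hsp26 can register glucose starvation but overlook peroxide, and synthetic heat shock element reporters driving lacZ can do the opposite. Such work needs both types, qualified for each stress. Both baths deliver only heat to growing cells, so use the usual strain alone.

1. Grow one culture to OD600 0.2-0.8 and split it three ways, so that density is matched.
2. Heat one portion in each bath and transfer the third to 30°C, which controls for handling.
3. Divide GFP by actin to correct for loading, then divide each heated value by the control.
4. Confirm clear induction in the old bath, since reporter performance is not consistent between labs.
5. Repeat with independent cultures to learn the normal scatter, and accept the new bath if its induction is comparable.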